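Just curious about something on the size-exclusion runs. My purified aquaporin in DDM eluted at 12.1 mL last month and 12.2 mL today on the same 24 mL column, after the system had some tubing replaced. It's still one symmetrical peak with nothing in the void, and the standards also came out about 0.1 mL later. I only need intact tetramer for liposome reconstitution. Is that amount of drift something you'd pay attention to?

No, I wouldn't worry about that. Replacing tubing changes the volume between the injector and detector, and your standards moved by the same 0.1 mL, so the aquaporin is eluting in the same place relative to them. Dissociation into monomers would give a much larger shift, typically a millilitre or more on a column that size, or a second peak. With one symmetrical peak and an empty void, I'd pool the central fractions and go ahead with reconstitution.

Note the tubing change in the instrument log and use today's standards as your new reference. If the tubing between the detector and fraction collector was also replaced, update the delay volume so that the tubes you pool match the peak on the trace.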